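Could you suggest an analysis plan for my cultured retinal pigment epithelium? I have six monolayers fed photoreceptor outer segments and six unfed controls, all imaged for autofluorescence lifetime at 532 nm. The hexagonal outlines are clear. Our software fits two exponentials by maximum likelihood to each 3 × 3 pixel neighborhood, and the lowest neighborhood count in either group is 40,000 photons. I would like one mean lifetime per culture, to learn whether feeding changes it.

A decay histogram builds up one photon at a time, and its late bins fill most slowly. When a pixel kernel holds only a few hundred photons, its fit can come out short, possibly because the slow tail is barely sampled. In such recordings, summing each cell's photons before fitting tends to give longer lifetimes.

Your dimmest kernel holds 40,000 photons, so the tail is well populated. Outlining cells should add little to a culture average, and you can keep your current analysis.

First, fit all twelve cultures with identical settings and the measured instrument response. Next, calculate τm = a₁τ₁ + a₂τ₂ at each pixel, with the amplitudes summing to one. Average over the monolayer to obtain one value per culture. Finally, report the difference between fed and unfed cultures with a confidence interval, counting six replicates per group.

Laboratories differ in the fitting biases they find, so look over your residuals as you normally would. Nothing you describe calls for a new pipeline.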